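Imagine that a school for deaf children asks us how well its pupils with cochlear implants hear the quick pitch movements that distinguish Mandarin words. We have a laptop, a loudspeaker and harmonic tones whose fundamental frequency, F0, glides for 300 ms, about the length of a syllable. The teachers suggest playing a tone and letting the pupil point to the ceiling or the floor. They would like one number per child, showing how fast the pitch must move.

Above all, have the child pick the odd one out among sweeps covering exactly the same frequencies. With pointing, high sounds draw fingers toward the ceiling, even steep falls. Roving F0 leaves that habit intact, and a constant bias parameter cannot undo it.

For each trial, choose a base between 100 and 150 Hz. Make a rise and a fall between that base and base × 2^(rate × 0.3), with rate in octaves per second. Play either at random as the reference, then both in random order, leaving 300-ms gaps. Ask which of the last two was unlike the first. Rove levels by just ±3 dB, since unusual loudness attracts choices.

Train at about 11 octaves per second until the child gets 80% of twenty trials right. After several failed blocks, try 21, then stop, because steeper sweeps largely outrun temporal pitch.

Next, mix rates doubling from 0.17 to 11, giving ten trials per rate and direction, and shift the range to surround that child's transition. Expect guessing up to about 0.7 and thresholds scattered around 2.5, roughly five times those of hearing children.

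Fit separate Weibull functions of log rate to rising and falling targets, weighted by trial count. Children often level off well short of perfect, so use broad Gaussian priors: 50 ± 10% for the floor and 0 ± 30% for lapses.

From those fits, calculate d′ = z(P_rising) + z(P_falling), where z is the inverse normal distribution function. Report the rate at 0.77 and state the convention. Higher criteria crowd the plateau. Call curves that never cross unmeasurable.

These figures have a slim basis, so inspect each direction yourself. Opposite accuracy trends across base F0, or worsening scores on steep falls, betray answering by height.

Finally, this task can feel harder and does not prove that pupils hear direction. If the teachers need labeling, use pointing with those checks and the same low criterion.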